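What does a final test tell you about the beginning? Take vaccinated monkeys challenged with simian immunodeficiency virus. Months later, PCR may find no challenge virus, yet their T cells recognise a protein that the vaccine lacked. They were probably infected and then suppressed or cleared the virus.

Or take manganese, injected into mouse cortex to trace connections by MRI. A brainstem target can light up within hours and fade overnight, probably as removal outruns delivery. In each case, the evidence weakens while the investigator waits.

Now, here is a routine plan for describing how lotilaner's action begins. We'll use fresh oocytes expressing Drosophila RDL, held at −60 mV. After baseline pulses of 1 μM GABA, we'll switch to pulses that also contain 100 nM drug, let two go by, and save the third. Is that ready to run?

Look at the unrecorded gap after the switch. Whatever comes and goes there is lost, like the passing infection or the bright brainstem. And we have no immune memory to consult afterwards. We'd see a smaller current and report that the drug begins by inhibiting.

In fact, and no analogy could tell you this, lotilaner initially increases the current. The first peak is about 130% of control, and later ones are about 70%. Movement between binding sites is one untested explanation.

So amend the plan. Give five 30-second control pulses at one-minute intervals, then save every drug pulse, measuring its peak and end separately against the last control. Include fipronil, which inhibits from the outset, and use an unexposed cell for every run.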